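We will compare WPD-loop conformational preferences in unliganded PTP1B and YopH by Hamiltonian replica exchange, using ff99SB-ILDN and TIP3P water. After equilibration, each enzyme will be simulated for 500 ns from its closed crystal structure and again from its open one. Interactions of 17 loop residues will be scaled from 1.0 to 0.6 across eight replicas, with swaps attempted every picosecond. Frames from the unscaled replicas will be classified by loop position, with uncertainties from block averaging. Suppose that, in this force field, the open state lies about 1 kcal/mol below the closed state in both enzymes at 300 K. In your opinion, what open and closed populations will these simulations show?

A 1 kcal/mol gap at 300 K corresponds to about 84% open and 16% closed, but only if the loops cross repeatedly. If your populations came out wrong despite good swap acceptance and small block errors, I would suspect too few crossings. Swaps move existing conformations between replicas, and a trapped loop gives reassuringly steady blocks.

That is likely here. These loops exchange on roughly millisecond timescales in PTP1B and tens of microseconds in YopH. Scaling a barrier of roughly 12 kcal/mol by 0.6 gives at best a few-thousandfold acceleration. Contacts with the surrounding protein are weakened less, and rearrangements outside the 17 residues get little help, so a hundredfold may be more realistic. Over 500 ns, that suggests few or no PTP1B crossings and marginal sampling for YopH, whereas you need dozens.

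I therefore expect populations that depend on the starting structure, with closed starts remaining too closed and open starts mostly open, especially for PTP1B. Pooling trapped runs could give a meaningless 50:50, and YopH's faster relaxation could mimic a thermodynamic difference. Compare the two starts separately and count crossings along continuous trajectories followed through the swaps. Unless they agree, use metadynamics or umbrella sampling on loop position and backbone torsions to recover the 84:16 ratio.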